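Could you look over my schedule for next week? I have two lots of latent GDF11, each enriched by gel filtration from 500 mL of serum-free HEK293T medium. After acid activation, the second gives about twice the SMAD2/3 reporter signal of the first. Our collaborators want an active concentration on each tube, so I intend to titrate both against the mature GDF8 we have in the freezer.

Above all, split every dilution into wells with and without 100 nM GASP1, and assign each lot only the activity it blocks. Your lots could differ in acid-activated host material, which can titrate just as GDF11 does and stay invisible in untreated samples. This background is not well characterized, so measure it for both.

Beforehand, obtain mature GDF11, since it can be roughly six times as potent as GDF8. Also process 500 mL of empty-vector medium exactly like your lots.

On assay day, incubate both lots, the mock and buffer at pH 2.5 for an hour, neutralize, and plate below saturation beside untreated portions. Include standard plus GASP1 to verify blockade, and standard in activated mock to verify recovery.

For analysis, interpolate first, then calculate (unblocked equivalents − blocked equivalents) × dilution factor. Dilutions should agree, and blocked wells should resemble activated mock. Repurify any lot that is mostly background.

Before shipping, test unacidified lots on reporters given the TLL2 protease plasmid a day earlier, controlling with mock, GASP1 and cells lacking TLL2. Label the tubes in GASP1-sensitive GDF11 equivalents, which describe activity and do not give the mass released.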